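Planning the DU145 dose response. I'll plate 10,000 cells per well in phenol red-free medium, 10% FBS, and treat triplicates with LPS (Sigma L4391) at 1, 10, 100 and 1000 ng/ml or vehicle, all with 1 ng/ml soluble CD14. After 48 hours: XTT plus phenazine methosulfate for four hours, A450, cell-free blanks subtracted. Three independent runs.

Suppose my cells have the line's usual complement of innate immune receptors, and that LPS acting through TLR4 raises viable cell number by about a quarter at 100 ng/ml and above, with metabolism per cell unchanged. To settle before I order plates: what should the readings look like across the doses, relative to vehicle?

I'm starting from what XTT measures, which is the total reducing activity in the well. With metabolism per cell unchanged, a quarter more viable cells should give a quarter more blank-subtracted absorbance, provided the assay is in its linear range.

Could I lose that proportionality? Ten thousand DU145 cells should become roughly 25,000 to 40,000 in 48 hours, which is getting dense for a 96-well plate, and four hours of development will give a strong signal. That might trim the difference, but erasing it would take an almost flat response to cell number, which I don't expect at this density. A cell dilution series on the first plate will confirm the range.

I also wonder about lipoproteins in the LPS, since conventional preparations can stimulate TLR2. To alter the curve, those traces would need to drive a growth response of their own comparable to the TLR4 effect. At 100 ng/ml, a contaminant at a percent or less amounts to at most about 1 ng/ml, and receptor stimulation need not translate into growth. Any contribution would be likeliest at the top dose and probably small. It would matter more if I were trying to prove which receptor was responsible, but here TLR4 action is my premise.

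So I expect about 1.25 times vehicle at both 100 and 1000 ng/ml, forming a plateau. The 1 ng/ml wells should be near vehicle and the 10 ng/ml wells somewhere between, although my assumptions don't fix those values. If vehicle reads 0.80 after subtraction, the top two doses should read about 1.00. I can order the plates.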